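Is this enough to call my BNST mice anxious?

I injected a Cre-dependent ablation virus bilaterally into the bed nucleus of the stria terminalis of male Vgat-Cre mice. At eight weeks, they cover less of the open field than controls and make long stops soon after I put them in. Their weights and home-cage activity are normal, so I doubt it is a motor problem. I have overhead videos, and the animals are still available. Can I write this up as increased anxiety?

Best answer: Check for seizures first. The cells you removed help restrain the posterior basolateral amygdala, and losing them can make mice epileptic in a month or two. A seizure can pass for freezing, and the postictal suppression afterward reduces movement. New surroundings seem to be a trigger, so normal activity at home settles nothing. That trigger is poorly documented, which is another reason to record your own test.

Have someone blind to group check your footage for facial movements, nodding, forelimb clonus and falls. Because cameras miss subtle events, also implant both groups with frontal and parietal screws and a cerebellar reference. Record EEG at 1 kHz with synchronized video for several days at home and, most importantly, through the transfer and open field.

Compare each stop with baseline and control traces, looking for spikes or large discharges followed by flattening. Report how many mice seize, and calculate exploration with and without the time from onset to EEG recovery. Even a surviving difference could reflect chronic epilepsy. For now, write "ablation reduced exploration" and name seizures as a possible cause.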